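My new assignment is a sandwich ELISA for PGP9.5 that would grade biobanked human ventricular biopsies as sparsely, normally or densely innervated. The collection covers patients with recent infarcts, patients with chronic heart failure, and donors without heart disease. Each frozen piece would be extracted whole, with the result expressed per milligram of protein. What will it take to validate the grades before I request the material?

Ordinarily I would check spike recovery, dilution linearity and precision, then set cutoffs, but an assay can pass all three while measuring protein from the wrong cells. PGP9.5 is UCHL1, which increases in human cardiomyocytes near a recent infarct. Those biopsies could be graded densely innervated without having one extra fiber. In mice, muscle makes around three quarters of the myocardial total even in health, though I can't assume that fraction for our donors.

Each biopsy therefore needs sectioning before extraction. I'll co-stain all three groups for PGP9.5 and sarcomeric α-actin, with an isotype control and fixed exposure. Myocyte staining above background would show that muscle feeds the ELISA, and even staining below visibility could contribute in bulk.

Fiber measurement looks the more promising basis for grades. I'll add tyrosine hydroxylase for sympathetic fibers and calculate fiber area outside myocytes per myocardial area, matching biopsy sites.

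I'll request enough tissue for both, and issue ELISA values as total UCHL1 unless they prove to follow fiber density across our groups.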